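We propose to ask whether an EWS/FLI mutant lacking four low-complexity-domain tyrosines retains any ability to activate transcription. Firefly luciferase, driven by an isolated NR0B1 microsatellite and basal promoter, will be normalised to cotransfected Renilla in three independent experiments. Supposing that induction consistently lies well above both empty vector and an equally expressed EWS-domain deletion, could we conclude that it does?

Review: Uneven transfection is the usual objection, and Renilla covers it.

More interesting is the use of an element detached from its setting, which can depress activity by removing helpful neighbours. An EWS mutant can appear nearly dead on this kind of reporter despite strongly activating the native promoter, possibly for that reason.

Such an underestimate produces a wrong yes-or-no answer only when it hides the signal. Your supposed signal is clearly present. The mutant might do better still with native flanks, but that couldn't reverse the finding that it activates.

The conclusion would therefore stand. Run the experiment as proposed, report fold induction over empty vector with the deletion alongside, and state that the mutant retains the ability to activate transcription.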